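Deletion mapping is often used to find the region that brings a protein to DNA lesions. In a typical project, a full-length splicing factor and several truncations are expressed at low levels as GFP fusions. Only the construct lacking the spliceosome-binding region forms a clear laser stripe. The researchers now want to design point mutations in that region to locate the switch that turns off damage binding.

Before designing mutations, retest the full-length protein with more of it free. Compare vehicle with an hour of 50 μM DRB, an hour of 100 nM spliceostatin A, and higher expression, each separately. Intact protein may be too occupied with splicing to reach the track, while the truncation is idle and available. If all three interventions uncover a stripe, the deletion may simply release the protein, and there may be no switch to map. This explanation has narrow experimental support, so check whether deletion and drugs both hasten recovery after photobleaching.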